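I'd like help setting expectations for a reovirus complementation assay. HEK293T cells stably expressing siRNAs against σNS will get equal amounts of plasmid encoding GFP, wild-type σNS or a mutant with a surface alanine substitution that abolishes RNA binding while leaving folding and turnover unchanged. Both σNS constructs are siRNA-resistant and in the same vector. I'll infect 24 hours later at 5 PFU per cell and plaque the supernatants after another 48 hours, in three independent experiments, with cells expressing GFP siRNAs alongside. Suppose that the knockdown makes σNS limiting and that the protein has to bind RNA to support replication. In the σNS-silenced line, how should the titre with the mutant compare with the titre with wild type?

The comparison depends on the two plasmids supplying similar amounts of protein to similar numbers of cells. A mutant that accumulated poorly could fail to rescue for that reason alone, but yours has the same vector, dose, siRNA resistance, folding and turnover. There is little left to cause the severalfold shortfall needed to mimic lost function. An immunoblot at the time of infection would confirm this, whereas a later one would include σNS made by the replicating virus.

Incomplete transfection and leaky knockdown should be the same for both constructs, although they don't cancel neatly in a ratio. At 5 PFU per cell nearly every cell is infected, so untransfected cells add a background yield that narrows the gap. Since HEK293T cells transfect well and σNS is limiting, that should not erase it.

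Expect the mutant to give a clearly lower titre than wild type, close to the GFP plasmid control in the silenced line. Wild type should restore yield towards that of the GFP-siRNA cells, though perhaps not fully, and the fold difference will depend on the depth of knockdown. The mutant could fall somewhat below the GFP plasmid control if it interferes with residual viral σNS, which would only widen the gap.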